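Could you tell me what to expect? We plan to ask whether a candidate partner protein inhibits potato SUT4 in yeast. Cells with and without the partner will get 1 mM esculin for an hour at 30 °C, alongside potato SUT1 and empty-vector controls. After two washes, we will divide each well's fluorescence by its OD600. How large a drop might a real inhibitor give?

Most people would worry that a second protein slows growth and leaves fewer cells, but dividing by OD600 takes care of that.

My concern is that your stimulus was chosen for a more sensitive responder than the one you are studying. A capable system that is driven too gently can give no reading at all. In isolated rat lymph vessels, a pressure gradient that slows contractions in short segments usually does nothing in healthy long ones, probably because the flow drags too weakly on their walls.

Your gentle drive is 1 mM esculin, which suits high-affinity SUT1. Low-affinity SUT4 probably binds too little at that concentration. You may therefore see no drop, because there was no signal to lose, and dismiss a real inhibitor while the SUT1 control shines.

Working SUT4 can be indistinguishable from empty vector at 1 mM. Not every laboratory finds this, so check your strain before adding the partner. Start with 8 mM esculin in 25 mM citrate at pH 5, treating the empty vector identically. Then include 20 mM sucrose during uptake, with glucose and sorbitol in separate wells. Sucrose should remove nearly half the uptake, and the others only about a tenth. Test the partner once SUT4 alone passes both checks.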